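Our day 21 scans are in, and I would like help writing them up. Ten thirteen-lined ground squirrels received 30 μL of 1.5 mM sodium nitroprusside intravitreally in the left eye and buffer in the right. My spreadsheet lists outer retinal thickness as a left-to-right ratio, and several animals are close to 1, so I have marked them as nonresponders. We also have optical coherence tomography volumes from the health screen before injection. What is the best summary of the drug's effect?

Retrieve the screening volumes before labeling any animal a nonresponder. Nitroprusside at this concentration can damage the buffer-injected eye as well, and two equally thinned retinas give a ratio of 1.

Register each final volume to that eye's screening scan. At several matching locations, compute 1 − day 21 thickness/screening thickness. Have a masked colleague grade outer band integrity and lesion extent, since the injury is patchy. Present left and right eyes as separate outcomes, each with a count of affected eyes. Subtracting one side's change from the other would discard real damage.

If possible, add squirrels given buffer in both eyes, matched for age and season and scanned at the same interval. Subtract their mean loss, using one value per animal, from the mean for each side. Otherwise, report change from baseline and note the missing control group.

Should the screening scans prove unusable, use matched unexposed animals. With neither reference, report only the between-eye difference and say it may underestimate the effect. Too little is known about this bias to correct it numerically.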